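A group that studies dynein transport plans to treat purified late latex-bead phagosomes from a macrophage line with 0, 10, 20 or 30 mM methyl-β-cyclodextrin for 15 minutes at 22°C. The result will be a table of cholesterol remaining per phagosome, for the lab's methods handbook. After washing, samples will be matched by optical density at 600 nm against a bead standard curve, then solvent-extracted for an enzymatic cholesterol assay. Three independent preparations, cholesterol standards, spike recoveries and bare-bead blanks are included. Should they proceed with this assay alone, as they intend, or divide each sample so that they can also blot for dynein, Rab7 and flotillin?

A handbook entry giving cholesterol remaining per phagosome rests on two measurements, the amount of cholesterol in each sample and the number of phagosomes that contributed it. Blots would earn their place if they were needed to secure either one.

For the count, the concern is that cyclodextrin treatment and washing could change particle recovery. Matching samples after the wash corrects for that. Extraction of lipid might also alter light scattering, but turbidity at 600 nm is dominated by the polystyrene beads, beside which a thin membrane contributes very little. The bead standard curve therefore provides a denominator that is largely independent of treatment. Normalizing to Rab7 or flotillin would be less reliable, since membrane-associated proteins may themselves be released as cholesterol is removed, although results for these two proteins differ between labs.

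For the cholesterol measurement, solvent could leach material from the beads that interferes with the enzymatic reaction, or extraction could be incomplete. Bare-bead blanks expose background signal, spike recoveries reveal losses and inhibition, and the standards establish the working range. Washing removes the soluble cyclodextrin together with the cholesterol it carries. The untreated sample supplies the baseline, and three independent preparations show how reproducibly each dose acts.

At 30 mM, cyclodextrin could disturb membrane organization or displace motors. That would matter to an experiment attributing a change in transport to cholesterol, and the group's interest in dynein makes such an experiment easy to imagine. The table, however, makes no claim about motor retention, microdomains or motility. Whether dynein, Rab7 and flotillin stayed constant or fell sharply, the cholesterol values entered would be the same. Nor would these blots establish that the membrane was intact. Dividing the samples would meanwhile consume purified material and reduce the signal at the highest dose, where cholesterol is already hardest to measure.

The existing controls cover both quantities that the table reports, so the group should proceed with the cholesterol assay alone, using each sample undivided.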